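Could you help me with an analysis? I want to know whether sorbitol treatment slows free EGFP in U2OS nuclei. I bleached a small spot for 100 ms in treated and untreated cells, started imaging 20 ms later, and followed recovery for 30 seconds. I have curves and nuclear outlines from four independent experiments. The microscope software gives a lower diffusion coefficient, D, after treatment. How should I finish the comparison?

A few percent of slow molecules could lower that number with the fast D unchanged. Labs disagree on whether free EGFP has such a pool, so test your own curves.

Simulate diffusion inside each outline, including your 100 ms bleach and 20 ms delay. Fit one component first in each condition, then average the residuals across nuclei and inspect the earliest frames. Add a slow pool only where it removes a mismatch that recurs across experiments. Then compare fast D and slow fraction separately. If one component suffices throughout, compare its D.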